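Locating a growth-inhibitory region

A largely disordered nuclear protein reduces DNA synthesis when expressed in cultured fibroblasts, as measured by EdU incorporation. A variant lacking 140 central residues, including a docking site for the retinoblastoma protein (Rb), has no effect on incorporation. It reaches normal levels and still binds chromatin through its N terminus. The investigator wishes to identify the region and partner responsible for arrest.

A quick report of Rb-mediated arrest could name both the wrong region and the wrong partner. Large deletions can inactivate adjacent elements whose sequence is untouched, even while distant functions survive. How often this happens is unclear, so check directly.

Prepare tagged, nested truncations from both termini of one isoform. Arrest by a fragment lacking the center shows that the center is not essential. In parallel, span the center and both flanks with contiguous deletions of 10 to 25 residues. Express retained activity as (mutant − empty vector)/(wild type − empty vector) within each replicate. Reassign arrest to a flank if only deletions there abolish it and a fragment containing that flank suffices.

Follow each inactivating deletion, particularly between domains, with scrambled or unrelated replacements of identical length. Preserved arrest marks a probable spacer, whereas lost arrest suggests that sequence matters. Repeat this for every other activity studied.

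Accept the map when replacements have been tested and the required segment lies within the smallest active fragment. Only then test candidate partners with several small mutations that prevent binding.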